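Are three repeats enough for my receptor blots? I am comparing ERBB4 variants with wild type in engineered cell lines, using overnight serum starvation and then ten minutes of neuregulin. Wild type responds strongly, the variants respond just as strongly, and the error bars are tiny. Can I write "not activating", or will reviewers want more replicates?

Best answer: More repeats cannot settle this, because activating variants can consistently match wild type under that protocol. Write "undetermined" and blot cells kept under your growth assay's prolonged deprivation. For MCF10A, that means eight days without EGF, keeping 10% serum, both with and without neuregulin throughout. Compare phospho/total ERBB4 against wild type within each condition, looking for a reproducible excess. Include a known activator such as S303F, which must separate before negatives mean anything. The timing rests on limited evidence, so run a time course in other cells.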